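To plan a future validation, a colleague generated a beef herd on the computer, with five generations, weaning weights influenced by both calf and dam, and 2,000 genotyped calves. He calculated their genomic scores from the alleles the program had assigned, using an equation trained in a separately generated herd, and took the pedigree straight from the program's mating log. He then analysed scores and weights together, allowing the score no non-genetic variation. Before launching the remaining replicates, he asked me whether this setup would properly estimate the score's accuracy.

Keep the score's residual variance fixed near zero, with no residual covariance. That constraint causes trouble when genotyping mistakes, imputation or incorrect parentage give a score variation that does not follow the pedigree. His alleles and matings are the very ones that the program used to create the calves. The score is therefore an exact additive trait on a correct pedigree, and his treatment of it is right.

Each replicate can follow the routine procedure.

1. Keep the training herd's records out. Use all five generations to build the pedigree relationship matrix A, and include weights from ungenotyped relatives, since they help to estimate the genetic covariance.
2. Model the score as mean + animal. If the software requires a positive residual variance, supply a fixed value that is negligible beside the score's variance.
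3. Model weaning weight with the fixed effects that were simulated, a direct animal effect and a freely estimated residual. Include maternal genetic and maternal permanent environmental effects to match the way dams influence their calves, so that mothering is not credited to the calf's own genes.
4. Fit the two models jointly by REML with genetic covariance G ⊗ A. With a maternal genetic effect, G is an unstructured 3 × 3 matrix that includes the direct–maternal and score–maternal covariances. Start from single-trait variances and small covariances, and confirm convergence.
5. Compute accuracy as cov(a,g)/√[var(a) × var(g)], taking a as the direct additive effect on weaning weight and g as the additive effect on the score.
6. Record the accuracy and its standard error, and state that score heritability was set to one. The spread across replicates will show how much the estimate varies for a herd of this size under the simulated conditions.

He can launch the remaining runs with the constraint as it stands.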